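An immunologist naturally assumes that reporter cells given no ligand are resting. Yet cells carrying the sugar receptor dectin-2 and extra signalling adaptor light up unprompted, probably because they detect glycans already present in the culture.

Likewise, bacteria given no iron carrier can thrive in iron-poor medium containing casamino acids. Something unidentified in that protein digest delivers iron, concealing the benefit of any carrier under test. Both controls seem to contain what was supposedly withheld.

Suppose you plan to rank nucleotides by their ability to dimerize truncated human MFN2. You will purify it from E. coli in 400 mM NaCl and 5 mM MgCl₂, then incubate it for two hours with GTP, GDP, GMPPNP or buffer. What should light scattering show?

The host makes a ligand you are testing, and prior exposure narrows any difference from the control. Like the digest, E. coli is an uncounted source: this MFN2 retains host nucleotide and is mostly dimeric. Expect dimers even with buffer, making GTP look ineffective. Because the ligand travels on the protein, clean assay solutions won't suffice, and you must strip it during purification.

1. Lyse and run Ni-NTA in 1 M NaCl without magnesium.
2. Dialyze overnight against 800 mM NaCl, still without magnesium.
3. Introduce 150 mM KCl and 5 mM MgCl₂ only at gel filtration.
4. Confirm monomers by light scattering, and absence of nucleotide by HPLC of denatured protein.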